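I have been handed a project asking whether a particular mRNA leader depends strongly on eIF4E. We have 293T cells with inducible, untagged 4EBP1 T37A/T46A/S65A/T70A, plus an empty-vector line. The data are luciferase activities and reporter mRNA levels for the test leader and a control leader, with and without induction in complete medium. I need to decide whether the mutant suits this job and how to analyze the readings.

I would worry about this mutant as the always-on standard in a multivalent 4EBP1–eIF4E puncta reporter, where it still responds to mTORC1 inhibition. Here it is untagged and only has to repress translation. Nothing relies on clustering or a saturated signal, so I will use it as usual.

I will divide luciferase activity by mRNA level, calculate induced over uninduced for each leader, and compare those ratios against empty vector. Labs disagree even about the puncta behavior, so I would check it with Torin1 if we ever adopted that assay.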